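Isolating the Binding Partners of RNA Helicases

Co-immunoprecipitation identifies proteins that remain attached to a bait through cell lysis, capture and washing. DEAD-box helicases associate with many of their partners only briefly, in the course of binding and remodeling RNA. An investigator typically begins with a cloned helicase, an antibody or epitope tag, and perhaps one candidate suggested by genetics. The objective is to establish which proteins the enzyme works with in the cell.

Most investigators first think of replacing the motif II glutamate with glutamine, a substitution that traps complexes of Vasa. Its effect does not transfer reliably. In DDX43, the equivalent mutant holds RNA in the presence of ATP but binds its Argonaute partner poorly. That is a single known case, yet it means that neither ATPase loss nor RNA clamping establishes protein trapping.

Where no validated trap exists, it is safer to let normal complexes form and attempt to arrest them at lysis. Chelating magnesium blocks hydrolysis and may thereby delay release.

1. Express the full-length wild-type helicase, and prepare a negative control lacking the bait.
2. Extract in 30 mM HEPES-KOH, pH 7.3, containing 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors. Omit magnesium and ATP.
3. Prepare two parallel extracts in which 5 mM magnesium acetate replaces EDTA. Supplement one with ATP or its nonhydrolyzable analog AMP-PNP.
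4. Incubate each with reductant-compatible beads for one hour at 4°C, and wash three times in the corresponding buffer.
5. Blot for the candidate, divide its signal by that of recovered bait, and select the condition with the greatest enrichment over the control. If there is no candidate, inspect bait-specific bands by silver staining.
6. Accept a mutant only when it surpasses wild type by this measure.

The parallel extracts matter because nucleotide stabilizes some associations and disrupts others, even on a single helicase. A discovery experiment should accordingly analyze both nucleotide-free and nucleotide-supplemented material.

The benefit of chelation rests on qualitative evidence from very few helicases, so step 5 must decide each case. Additional hits require confirmation by reciprocal immunoprecipitation of endogenous proteins and by pull-down with purified enzyme. EDTA is unsuitable for assemblies that depend on divalent metals, including ribosomes, and magnesium must be restored before activity is measured.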